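Grow cells under a handicap, and any that lack it tend to inherit the culture. Hamster cell stocks supposedly unable to make certain surface sugars can be overrun within weeks by cells that make them. Where these come from is unknown, but binding tests then understate the sugars' importance.

Likewise, a plasmid encoding a bacterial defence against viruses can emerge from routine cloning with disabling mutations, possibly because intact copies hurt the host. In both cases, growth changes what is being tested without anyone intending it.

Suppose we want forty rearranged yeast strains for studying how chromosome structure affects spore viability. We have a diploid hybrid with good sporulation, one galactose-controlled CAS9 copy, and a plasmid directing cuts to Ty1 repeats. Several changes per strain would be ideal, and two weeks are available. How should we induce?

Days of induction would make cutting the handicap. Cells without CAS9, like the sugar producers and disabled plasmids, would dominate, and the expected accumulation of changes would stall.

There the resemblance ends, because these escapers are worth keeping. Cutting probably causes their loss of CAS9, and they average about three alterations besides changes in chromosome number, roughly half being rearrangements. Brief induction achieves the same, with survival above 75% rather than near 0.1%.

Give galactose for two to four hours, switch to glucose, and remove the guide plasmid. Then choose the forty by sequencing, without rejecting any for lacking CAS9.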